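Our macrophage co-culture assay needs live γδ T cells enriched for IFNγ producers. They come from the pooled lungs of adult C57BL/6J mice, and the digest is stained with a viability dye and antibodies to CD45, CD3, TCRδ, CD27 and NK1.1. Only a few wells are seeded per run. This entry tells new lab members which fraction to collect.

1. Confirm the donor strain. NK1.1 misleads in FVB/n, where it favors CD27⁻, IL-17-biased cells. These donors are C57BL/6J, where it favors IFNγ-biased cells, so the usual gates apply.
2. Select live CD45⁺ CD3⁺ TCRδ⁺ singlets, because NK and NKT cells also carry NK1.1.
3. Place the CD27 and NK1.1 thresholds with fluorescence-minus-one controls, so that background is not counted as signal.
4. Collect CD27⁺ NK1.1⁺ cells and seed the wells as normal, since both markers point toward the desired subset in this strain.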